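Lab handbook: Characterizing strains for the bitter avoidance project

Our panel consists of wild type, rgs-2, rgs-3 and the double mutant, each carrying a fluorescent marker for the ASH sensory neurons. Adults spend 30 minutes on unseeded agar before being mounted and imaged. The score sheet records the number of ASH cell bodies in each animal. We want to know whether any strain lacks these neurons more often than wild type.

1. Keep the single wait. An hour-long series with matched wild type is needed when scoring avoidance, because single and double mutants switch from defective to hypersensitive at different times off food. Here we count neurons, which form in the embryo and persist through a brief fast.
2. Count both sides in coded images, so that expectations cannot influence scoring.
3. Verify apparent absences with Nomarski optics, because a dim marker can mimic cell loss.
4. Compare each strain's fraction lacking a neuron with wild type's by Fisher's exact test, which handles small counts.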